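Dear colleague,

A plant biologist would naturally assume that more bacteria deliver a gene-silencing vector to more seedlings. Yet gourd seeds soaked for a day respond best to a fairly dilute suspension. At the density customary for leaves, success drops sharply, possibly because the seedlings are stressed or defend themselves.

Something similar happens in subtractive hybridization, which enriches sequences that distinguish two samples. Prolonging the first annealing step improves enrichment, but uses up single strands needed in the second, and may leave no library. The mechanisms differ, but both procedures have a useful range that is easily overshot. Now consider your plan.

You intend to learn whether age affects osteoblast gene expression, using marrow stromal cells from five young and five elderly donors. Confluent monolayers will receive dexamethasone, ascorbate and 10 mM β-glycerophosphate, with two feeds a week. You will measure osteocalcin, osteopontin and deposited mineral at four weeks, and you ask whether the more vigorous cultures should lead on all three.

You have chosen a high input and assumed that output keeps climbing. Beyond a peak, however, those receiving most can perform worst. Phosphate is your bacterial density or annealing time: these two markers tend to rise with it, but can fall in excess, while deposits grow heavier and poorer. Your rankings may therefore disagree.

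There is also a twist that neither parallel predicts. Your cells help set their own dose, because release from β-glycerophosphate depends on their alkaline phosphatase, and changes with culture age and feeding. You could mistake unequal exposure for a direct effect of ageing.

Give every donor 3 mM sodium phosphate at pH 7.4 instead, keeping induced wells without it for RNA. Not every laboratory finds the same, so compare both media in a pilot and assay spent medium. Finally, measure calcium and phosphate colorimetrically in acid extracts. A molar ratio far under 1.63 suggests precipitation, which even infrared spectra can overlook.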